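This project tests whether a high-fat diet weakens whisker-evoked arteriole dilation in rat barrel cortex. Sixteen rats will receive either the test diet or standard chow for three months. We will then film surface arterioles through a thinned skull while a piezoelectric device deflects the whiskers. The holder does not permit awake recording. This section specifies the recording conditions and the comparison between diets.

Most people would first reach for a sedative such as chlorprothixene to avoid the vasodilation caused by isoflurane. In mouse auditory cortex, however, chlorprothixene can remove almost all evoked dilation while wide-field neuronal signals appear healthy. The same effect here would make the diets look alike.

We will exclude it, including as premedication, and pilot about 1% isoflurane after surgical preparation is complete. In mice, this level gives delayed but full or larger responses, with blunting reported beyond about 1.5%.

Findings are inconsistent across labs and may not transfer to rats or whisker stimulation. The pilot must therefore show both adequate anaesthesia and dilation in chow-fed rats that clearly exceeds sham-trial fluctuations. It will also establish how late to search for the peak and how far apart to space trials.

We will then apply one concentration to both groups, wait for stable baselines and compare similarly sized arterioles. Averaged traces will yield percent dilation, defined as 100 × (peak − baseline) / baseline, along with resting diameter and response timing.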